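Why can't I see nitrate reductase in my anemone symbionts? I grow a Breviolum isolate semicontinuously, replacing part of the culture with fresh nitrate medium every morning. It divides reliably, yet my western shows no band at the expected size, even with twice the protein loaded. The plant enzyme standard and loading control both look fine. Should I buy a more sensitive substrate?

The daily top-up is the clue, because your cells never run short of nitrogen. Well-supplied Symbiodiniaceae often carry barely detectable nitrate reductase, so your blank demonstrates neither a failed western nor a lack of assimilation. Before buying anything, try four days in nitrogen-free medium, then add 500 μM nitrate without ammonium, under about 150 μmol photons per square metre per second. Take cells just before the addition and three and six hours later, extracting straight away. Resupply should bring up the band, although your isolate may need different timings.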